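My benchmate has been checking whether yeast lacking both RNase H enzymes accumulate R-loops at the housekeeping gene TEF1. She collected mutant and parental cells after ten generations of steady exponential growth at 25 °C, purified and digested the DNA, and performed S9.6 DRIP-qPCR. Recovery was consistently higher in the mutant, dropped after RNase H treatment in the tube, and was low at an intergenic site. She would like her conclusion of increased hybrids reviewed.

Her conclusion is sound, and so is her choice of assay. DRIP becomes doubtful when a gene has been switched on only minutes before harvest. Hybrids there may be lost during purification even though a control locus works, and fixing cells to immunoprecipitate tagged RNase H1 is then the better route. She sampled a housekeeping gene after ten generations under constant conditions, and its hybrids plainly came through the preparation. There is no reason to build tagged strains.

She should finish the analysis as usual. For each culture, percent input is the percentage saved as input multiplied by 2^(Ct_input − Ct_IP). She should plot the independent cultures for both strains, with the RNase H-treated and intergenic values beside them, and give the mutant-to-parent ratio with a confidence interval.

The enzyme treatment shows that recovery depends on RNA-DNA hybrids, and the intergenic site shows that it exceeds local background. She can report increased hybrids at TEF1 in the mutant under these growth conditions.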